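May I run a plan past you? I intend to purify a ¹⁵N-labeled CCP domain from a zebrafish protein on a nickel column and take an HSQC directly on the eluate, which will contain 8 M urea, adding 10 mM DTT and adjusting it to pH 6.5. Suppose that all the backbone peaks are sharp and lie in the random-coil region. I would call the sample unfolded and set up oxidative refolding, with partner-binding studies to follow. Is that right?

Yes, call it unfolded and refold it. Your sample will be in 8 M urea with reducing agent, where a small domain that depends on disulfides is expected to be a random coil. The spectrum would be showing exactly that.

Clustered peaks deserve more suspicion once a protein has been refolded and the denaturant is gone. The helminth domain TGM-D1 still looks largely like a coil at that stage, although it gives many dispersed peaks at 20 μM in 10 mM CHAPS. A refolded domain like that merits a second spectrum under those conditions before anyone remakes it, along with a detergent-free binding test on its labeled partner. Your eluate hasn't reached that stage, and adding CHAPS to reduced protein in urea would not change your next step.

Remove the DTT, then dilute or dialyze the protein into a refolding buffer containing reduced and oxidized glutathione. Allow the disulfides to form, purify the monomer, and exchange it into NMR buffer. Go ahead with that refolding now, and judge the fold from a fresh HSQC of the product.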